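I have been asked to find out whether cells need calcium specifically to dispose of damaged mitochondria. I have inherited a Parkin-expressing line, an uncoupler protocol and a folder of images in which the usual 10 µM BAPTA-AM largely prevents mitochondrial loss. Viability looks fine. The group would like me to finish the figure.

What else would leave mitochondria behind? Stalled general autophagy would, and 10 µM BAPTA-AM can cause that without killing cells. I need to choose the dose first.

I will test vehicle, 2.5, 5 and 10 µM, with and without uncoupler. For each, flux is loading-normalized LC3-II with bafilomycin A1 (200 nM, about 2 h) minus LC3-II without it. I will interpret clearance only where flux stays near vehicle. Although 5 µM can separate the effects in Parkin-expressing RPE1 cells, that is thin evidence for ours, so my blots must decide.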